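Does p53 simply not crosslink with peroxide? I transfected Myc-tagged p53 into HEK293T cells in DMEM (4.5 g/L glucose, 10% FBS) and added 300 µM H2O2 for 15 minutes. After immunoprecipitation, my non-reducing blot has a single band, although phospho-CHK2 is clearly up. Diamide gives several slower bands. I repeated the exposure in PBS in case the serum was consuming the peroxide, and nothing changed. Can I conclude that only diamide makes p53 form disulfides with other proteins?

Not yet, because both attempts used cells raised in 25 mM glucose. That can leave peroxide-induced p53 complexes nearly invisible, whereas cells raised in low glucose can give about as much signal as with diamide. Your PBS repeat removed scavengers outside the cells, but the likely obstacle is inside them. Glucose supplies NADPH, which thioredoxin and glutathione rely on to undo disulfides.

Change the growth medium to DMEM with 1 g/L glucose, 10% FBS and 2 mM glutamine, and deliver the H2O2 in that same formulation. The required lead time is unsettled, so try one night and several days. Keep a set in your current medium, and include untreated dishes for each, since glucose limitation might cause some oxidation itself. Retain diamide at about 200 µM for 15 minutes.

Before lysis, incubate with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C. Lyse with 100 mM iodoacetamide, immunoprecipitate, and look for slow bands that vanish on reduction.

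Support for the glucose effect is thin and the NADPH mechanism is unproven, so let your own paired cultures settle it.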